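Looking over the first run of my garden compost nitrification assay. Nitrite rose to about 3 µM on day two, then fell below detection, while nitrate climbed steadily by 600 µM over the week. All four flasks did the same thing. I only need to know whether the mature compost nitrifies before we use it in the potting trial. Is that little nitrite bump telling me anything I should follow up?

No, that bump needs no follow-up, and your compost nitrifies. A small, brief rise in nitrite is what you expect when ammonia oxidizers get going slightly ahead of the nitrite oxidizers, which then catch up and consume it as fast as it forms. Your peak was only 0.5% of the nitrate produced, and all four flasks agreed. Nitrite would only deserve attention if it kept climbing or stayed high while nitrate stalled.

Go ahead with the potting trial. Since the compost is supplying nitrate, measure its extractable ammonium and nitrate at potting if you need to match nitrogen across treatments.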